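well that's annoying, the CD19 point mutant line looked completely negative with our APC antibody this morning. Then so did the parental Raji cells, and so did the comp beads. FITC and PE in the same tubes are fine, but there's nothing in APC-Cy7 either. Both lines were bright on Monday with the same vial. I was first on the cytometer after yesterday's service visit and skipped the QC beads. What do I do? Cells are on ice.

This is almost certainly the red laser or its detection path. APC and APC-Cy7 both need red excitation, your FITC and PE don't, and the negative comp beads rule out a biological explanation. After a service, the likeliest cause is that the laser was left off or a different configuration was loaded, followed by a wrong laser delay, then a misplaced filter or misalignment.

Keep the cells on ice in the dark and troubleshoot with beads. Check that the red laser is enabled and that your usual configuration and voltages are loaded. If it was off, turn it on, restarting if necessary, and allow 20 to 30 minutes to warm up. Then run the QC beads, which on many instruments also resets the delay. If the red channels recover, confirm with your APC comp beads, redo compensation and rerun everything, starting with parental Raji.

If the QC beads are still blank or dim in the red channels, call the facility manager and send the failed report to the engineer. Ask them to check the delay, filters, shutter and interlock, and leave alignment to them. If QC passes but your comp beads stay negative, open a fresh experiment and stain new beads, in case the saved settings or this morning's staining mix were wrong.

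The cells should be fine for a few hours, so another cytometer with a red laser is your best fallback, with the compensation controls rerun there. If you can't run today, wash and fix in 1 to 2% methanol-free formaldehyde for 15 to 20 minutes, wash again and store in buffer at 4°C in the dark. Treat the controls the same way and aim for tomorrow, since APC-Cy7 degrades after fixation. PI, DAPI and 7-AAD won't report viability reliably afterwards, so stain with a fixable dye first.

This morning's run tells you nothing about the mutant, and the next user will appreciate a warning.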